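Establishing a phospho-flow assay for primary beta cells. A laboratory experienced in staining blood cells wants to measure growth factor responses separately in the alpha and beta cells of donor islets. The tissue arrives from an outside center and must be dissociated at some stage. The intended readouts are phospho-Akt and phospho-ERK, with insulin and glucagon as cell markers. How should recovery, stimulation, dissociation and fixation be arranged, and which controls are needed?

The best starting order is to recover, dissociate, rest, stimulate and then fix. Dissociating after stimulation lets phosphorylation decay and adds stress signals, while fixed islets separate poorly.

Culture the islets for 24 to 48 hours at 5.5 mM glucose. Disperse with Accutase for about 10 minutes at 37°C with gentle pipetting, filter, and rest for two to three hours in low-attachment vessels in serum-free medium with 2.8 mM glucose and 0.1% BSA. Keep the cells dilute and wash before stimulation, since secreted insulin raises basal phospho-Akt. Add fixable viability dye near the end of the rest.

Stimulate about 100,000 cells per tube for 5 and 15 minutes, then add formaldehyde directly to 2% for 10 minutes. Permeabilize in ice-cold 90% methanol and stain afterward. Islet cells are more fragile than lymphocytes, so spin live cells at about 200 g.

Include time-matched vehicle, 100 nM IGF-1 for Akt, an IGF-1-responsive cell line to prove the staining, PMA for ERK, and PI3K and MEK inhibitors to define each floor. Use fluorescence-minus-one controls, gate out doublets and hormone double-positives, and compare each cell type with its own baseline, since beta cells are more autofluorescent.

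On the first donor, blot intact and dispersed islets side by side. If only the intact ones respond, the enzyme may have damaged receptors, so rest the dispersed cells overnight. Failing that, stimulate and fix intact islets and use imaging. If neither raises phospho-Akt, the islets may be IGF-1 resistant, partly through chronic mTOR/S6K1 feedback. Try IGF-1 with 10 to 50 µM MSDC-0160, which damps mTOR, for 90 minutes in serum-containing medium. This varies between labs, so check it in intact islets against each agent alone before using it as a control.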